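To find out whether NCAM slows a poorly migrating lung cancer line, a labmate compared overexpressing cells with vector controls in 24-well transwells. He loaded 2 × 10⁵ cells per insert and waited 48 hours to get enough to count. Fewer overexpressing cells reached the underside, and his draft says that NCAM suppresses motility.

Repeat the assay at about 2 × 10⁴ cells per insert and fix early, keeping 2 × 10⁵ alongside at matched times. If NCAM makes cells stickier, crowding can hold them together above the membrane and make even faster cells look slower. Pilot both lines at 4, 8 and 16 hours, below their doubling time, and choose the earliest countable point with sparse cells still mostly single. Handle low counts by scoring whole membranes and adding inserts. If the NCAM-to-control ratio changes with density, report both and favor the sparse result for individual motility.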